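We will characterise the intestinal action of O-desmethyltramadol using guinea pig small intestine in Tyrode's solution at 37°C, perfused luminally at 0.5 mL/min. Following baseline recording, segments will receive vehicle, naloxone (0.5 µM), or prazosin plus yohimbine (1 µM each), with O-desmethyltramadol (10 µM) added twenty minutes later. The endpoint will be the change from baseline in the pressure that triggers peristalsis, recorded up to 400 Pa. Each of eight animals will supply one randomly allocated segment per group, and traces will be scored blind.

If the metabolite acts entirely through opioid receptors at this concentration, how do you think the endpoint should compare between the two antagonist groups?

I start from the fact that opioid receptor activation suppresses enteric transmission, so more distension is needed to trigger peristalsis. Naloxone at 0.5 µM is roughly a hundred times or more above its dissociation constant at µ receptors, which should remove most of the effect of this modestly potent agonist.

My main hesitation is that baseline precedes the antagonists, so their own effects enter the endpoint. Naloxone can lower the threshold by removing endogenous opioid restraint, but to mimic blockade that fall would have to match the agonist's rise. With resting thresholds typically only a small fraction of 400 Pa, there is little room for that. Prazosin and yohimbine should do little alone because the segment is disconnected from sympathetic drive. The twenty-minute pretreatment would also reveal either shift.

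I therefore expect a much larger rise with prazosin plus yohimbine than with naloxone. Naloxone-treated segments should stay near baseline, whereas those given the adrenoceptor antagonists should rise about as much as those given vehicle plus O-desmethyltramadol. If some stop peristalsis altogether, I would record their thresholds as above 400 Pa, which limits the measured difference without changing its direction.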